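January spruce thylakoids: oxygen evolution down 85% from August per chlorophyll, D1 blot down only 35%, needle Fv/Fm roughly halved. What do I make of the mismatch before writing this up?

The mismatch is plausible, because the three measurements report different things. The blot counts D1 whether or not it works, and Fv/Fm is not proportional to the number of active centres. At face value, 15% of the activity from 65% of the D1 means about a quarter of August's activity per D1, provided the gel was also loaded by chlorophyll.

I'd consider these explanations, in order:

1. Air-saturated buffer, if you used it, exaggerates the loss. Spruce thylakoids can consume oxygen in the light, which neither PSII acceptors nor a dark baseline reliably corrects. Rerun both seasons, bubbling nitrogen to zero oxygen before and just after adding thylakoids, and take the early slope. The benefit is less certain in spruce than pine, so compare aliquots in air. If thylakoids stick to the electrode membrane, you may need membrane-inlet mass spectrometry.
2. Inactive centres retain D1, because cold slows its removal and repair. Sustained quenching also lowers Fv/Fm. If DCPIP reduction recovers with diphenylcarbazide much more in January than in August samples, the water-splitting side is impaired.
3. Winter preparations lose more activity during isolation. Compare thylakoid Fv/Fm with that of the needles, and mix January and August samples to test for inhibitors.
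4. The blot understates the loss, because D1 signals saturate easily. Run January against 25, 50 and 100% August loadings.

I'd do the nitrogen comparison and dilution series before submitting. If the gap holds, write that "net oxygen evolution declined more than D1 abundance, consistent with retention of inactive PSII centres". Without the isolation checks, limit that claim to isolated thylakoids, and avoid presenting 85% as the loss in the tree.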